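Bead release assays are meant to show how regulators free the kinase aPKC from its substrate. Yet ATP alone releases it from washed beads, so the regulators look unimportant. Isolation probably removes a bound ADP whose slow departure they normally hasten. In general, preparing a complex can discard the loosely held part on which the answer depends.

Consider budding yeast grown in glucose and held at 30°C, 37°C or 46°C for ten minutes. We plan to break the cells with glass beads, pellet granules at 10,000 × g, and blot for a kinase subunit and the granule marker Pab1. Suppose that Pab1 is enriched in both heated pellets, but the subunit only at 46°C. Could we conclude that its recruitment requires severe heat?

Here too, an association must outlast isolation to be counted, and weak contacts fail before strong ones. Lysis corresponds to the bead washes, and the subunit to ADP. Proteins in mild-heat foci can miss the pellet, probably because they are loosely bound, even while Pab1 stays. The conclusion is therefore unsafe: a difference in stability would look like a difference in recruitment.

ADP can be reloaded afterwards, but granules must be secured beforehand. When stress ends, split every culture, including the 30°C control. Harvest half immediately, and give the rest 1% formaldehyde for one hour in ice water, then 0.1 M glycine. Fractionate both, reversing crosslinks before blotting. Evidence for this rescue is limited, so count foci too. Visible foci, with enrichment over the matching control only after fixation, would suggest labile recruitment at 37°C.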